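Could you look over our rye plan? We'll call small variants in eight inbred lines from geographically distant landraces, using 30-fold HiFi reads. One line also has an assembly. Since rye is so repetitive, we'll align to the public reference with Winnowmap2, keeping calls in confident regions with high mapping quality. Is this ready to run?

The usual worry about long reads is base accuracy, but HiFi at that depth largely answers it.

I'm more concerned that every well-supported difference will be believed. When ordinary observations are abundant, a small misassigned share can supply more novelties than biology does. Genotyping single nuclei from amplified RNA can similarly turn up mutants in lineages that should have none, possibly through chimeric molecules and barcode errors.

Your lines probably carry sequence that the reference lacks. Those reads could map confidently to related repeats within your accepted regions, exaggerating diversity. In maize this hurts more than polyploidy does in other crops, though for rye it remains a suspicion.

Run a pilot first, with minimap2 as your default. Winnowmap2 equals it in humans but, on slender evidence, gives lower F1 in divergent plants. Score both against variants derived from your assembled line. Then simulate 10-fold and 30-fold reads from that assembly, and rerun with only those originating mostly in one-to-one regions. If filtering restores precision, try a closer reference and benchmark again before processing all eight.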